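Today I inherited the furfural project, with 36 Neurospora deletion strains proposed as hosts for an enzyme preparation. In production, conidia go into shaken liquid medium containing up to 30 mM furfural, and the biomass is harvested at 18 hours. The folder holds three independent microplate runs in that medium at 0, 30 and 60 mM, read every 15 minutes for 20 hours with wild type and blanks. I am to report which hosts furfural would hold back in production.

I should score the existing microplate curves and make the call from them. I would want agar for every strain if I were cataloguing tolerance genes or predicting days of mycelial spread, because a deletion can appear healthy in wells and still extend poorly on furfural agar. But these cultures are harvested from liquid at 18 hours. Early submerged growth is their entire working life, and the reader has covered it in the right medium.

I will subtract matched blanks and each well's first reading. For every strain, I will take the extra lag as treated minus untreated time to detectable growth, and inhibition as 1 − treated/untreated absorbance at 18 hours. These get separate columns, since a mutation may shift just one.

The spread among wild-type replicates will set my thresholds. I will flag hosts that repeatedly do worse on either score at 30 mM and use 60 mM to describe their safety margin. The others pass for this process, and I can write the report with the data already here.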